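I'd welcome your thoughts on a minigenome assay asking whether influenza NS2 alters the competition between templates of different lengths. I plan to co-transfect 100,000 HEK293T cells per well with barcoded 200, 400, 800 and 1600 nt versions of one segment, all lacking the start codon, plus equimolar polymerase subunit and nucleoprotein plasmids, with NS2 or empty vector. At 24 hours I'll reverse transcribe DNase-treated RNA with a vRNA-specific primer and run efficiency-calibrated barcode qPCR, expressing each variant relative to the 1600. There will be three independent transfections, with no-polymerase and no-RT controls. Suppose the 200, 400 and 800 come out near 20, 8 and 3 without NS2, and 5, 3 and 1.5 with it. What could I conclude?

Each value is a within-well ratio, so transfection efficiency and RNA recovery largely cancel. Reverse transcription may favour short templates, which qPCR calibration need not correct, but that bias multiplies both conditions alike and cancels in the NS2 comparison.

Plasmid-derived vRNA is different, because it adds to the signal, survives DNase and escapes the no-RT control. If NS2 suppressed replication, the ratios would drift toward the input ratio without any change in length preference. With equal inputs, explaining these numbers would require about three quarters of the 1600 signal with NS2 to be unreplicated transcript. A working minigenome normally amplifies well above that, although heavy NS2 expression can inhibit it. The planned no-polymerase wells settle this when compared as unnormalized levels, and a roughly tenfold margin for the 1600 would suffice.

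Given that margin, the conclusion is that NS2 reduces the advantage of short templates in vRNA accumulation at 24 hours, by about 4-fold, 2.7-fold and 2-fold for the 200, 400 and 800, without abolishing it. The missing start codons make competing protein products an unlikely explanation. The ratios alone do not show whether long templates gain or short ones lose, or which replication step is affected.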